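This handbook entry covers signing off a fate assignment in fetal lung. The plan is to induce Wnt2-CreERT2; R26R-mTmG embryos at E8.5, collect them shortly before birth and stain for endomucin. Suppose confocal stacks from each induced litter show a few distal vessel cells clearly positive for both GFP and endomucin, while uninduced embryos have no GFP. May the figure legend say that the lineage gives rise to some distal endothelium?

The claim rests on cells that are visibly labeled. With this driver and pulse, mTmG marks far fewer cells than R26R-EYFP, which matters when you exclude a fate or estimate a lineage's size. This legend does neither.

1. Show the GFP and endomucin channels together, because their overlap identifies the cells.
2. Include the uninduced control, because it shows that labeling depends on tamoxifen.
3. Approve the legend without breeding in another reporter, because positive mTmG findings in this lineage hold up with EYFP.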